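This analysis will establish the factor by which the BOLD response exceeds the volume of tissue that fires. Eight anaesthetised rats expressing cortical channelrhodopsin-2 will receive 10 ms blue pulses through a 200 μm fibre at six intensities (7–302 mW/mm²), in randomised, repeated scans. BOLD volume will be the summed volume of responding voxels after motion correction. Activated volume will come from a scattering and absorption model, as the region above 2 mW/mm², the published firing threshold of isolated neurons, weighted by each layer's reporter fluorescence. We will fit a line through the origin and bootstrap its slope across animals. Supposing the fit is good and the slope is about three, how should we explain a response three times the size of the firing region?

I'll follow the light first. It scatters, is absorbed by blood, and reaches neurons whose firing threshold depends on expression and synaptic input. Could a wrong threshold create the proportionality? Probably not, since over a range where volume grows roughly as a power of intensity, changing the threshold mostly rescales every volume. But that directly changes the slope. A severalfold error, plausible when borrowing from isolated neurons, could produce much of the threefold excess while preserving a good fit. Fluorescence weighting, if normalised to the brightest layer, shrinks the denominator further.

Next, the spikes travel along axons and drive synapses and neurons outside the illuminated region. That activity generates BOLD, but my model leaves it out.

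Finally, oxygenated blood drains into veins, and I count whole voxels that pass a statistical cutoff. Tripling a volume takes only a 44% increase in radius, roughly 0.2 mm for a 0.5 mm radius, which drainage or partial voxels could readily supply.

So I would report that detected BOLD volume is about three times the modelled, directly excited volume. It doesn't establish that BOLD exceeds the firing region threefold, and the bootstrap misses these shared biases. To obtain that factor, I would map spiking with electrodes across depth and distance, and vary both thresholds in the analysis.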